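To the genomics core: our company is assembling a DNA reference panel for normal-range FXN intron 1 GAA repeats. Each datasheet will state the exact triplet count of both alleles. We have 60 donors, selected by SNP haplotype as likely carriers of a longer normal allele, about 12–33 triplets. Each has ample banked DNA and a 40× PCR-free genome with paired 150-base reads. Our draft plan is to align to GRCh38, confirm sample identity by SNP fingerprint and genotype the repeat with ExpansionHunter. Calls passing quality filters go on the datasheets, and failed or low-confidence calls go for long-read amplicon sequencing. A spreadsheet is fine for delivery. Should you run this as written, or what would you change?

It helps to picture one long allele on its way to a datasheet. In a PCR-free library it should be faithfully represented, with about 20-fold coverage. Thirty-three triplets occupy 99 bases, which seems to fit comfortably within a 150-base read. However, an exact count needs reads anchored on both sides, and this repeat sits inside an Alu element, beside a run of roughly sixteen adenines. Allowing for that run and ten anchoring bases at each end leaves about fifteen useful starting positions. That means only about two spanning reads, before any loss of quality across the repetitive sequence.

Next comes alignment. GRCh38 carries just six triplets, so reads from a long allele may be clipped or placed at similar Alu repeats elsewhere. ExpansionHunter realigns reads and can recover some through their mates, but pairs placed wholly elsewhere generally go uncounted. Reads from a short allele suffer much less, so the losses fall on the very alleles you selected these donors for.

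The quality filter then sees only the surviving evidence. A long allele could be miscounted by a triplet or two, or missed in favour of a well-supported short allele, and the call could still pass. Sending only failures for confirmation would leave those errors untouched. The fingerprint establishes whose DNA it is, and the haplotype only suggests a length range, so neither checks the count.

Long amplicon reads cross the entire repeat from unique flanking sequence. PCR stutter and preference for shorter products are manageable at these lengths, because hundreds of reads reveal each allele's main peak. You have ample DNA, and sixty barcoded samples fit in one run.

Change the plan: sequence long-read amplicons from all 60 donors and take the datasheet counts from those, keeping the fingerprinting and spreadsheet. Use ExpansionHunter as a cross-check, resolving disagreements before release. Wrong calls that pass filters are a risk whose frequency I cannot predict, but I am confident these short reads alone cannot certify every exact count.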